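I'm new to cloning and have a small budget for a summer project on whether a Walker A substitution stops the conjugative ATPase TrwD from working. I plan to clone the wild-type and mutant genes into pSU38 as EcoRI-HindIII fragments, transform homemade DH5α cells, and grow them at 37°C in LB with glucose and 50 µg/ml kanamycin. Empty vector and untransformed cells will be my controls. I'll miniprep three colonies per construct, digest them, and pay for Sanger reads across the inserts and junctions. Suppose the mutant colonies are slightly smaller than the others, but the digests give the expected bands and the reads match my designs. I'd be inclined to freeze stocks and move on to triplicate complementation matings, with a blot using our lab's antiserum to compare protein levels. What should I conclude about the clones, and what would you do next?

Correct digests and reads covering the inserts and junctions would be good evidence that you have the intended clones. Slightly smaller colonies would not outweigh that.

The size difference could reflect a mild burden. Glucose reduces expression from the lac promoter without abolishing it, and that effect fades as cells consume the sugar, so some mutant TrwD may be made. However, pSU38 has a modest copy number, which limits the drain on the cell. Serious toxicity would risk selecting broken inserts, but I would then expect very few transformants, rearranged plasmids or unwanted mutations, and your checks argue against the last two directly. Crowding on the plate could also make colonies smaller by leaving each less food. An unseen backbone mutation is possible, but unlikely to be shared by three separate colonies, so I would not pay for more sequencing.

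Colony size also tells you nothing reliable about whether TrwD works, because these cells lack the rest of the transfer machinery. The more relevant risk is that the substitution destabilises the protein, so that a shortage of TrwD looks like a loss of activity. Your blot already addresses that. Conversely, plentiful protein could mask a partial defect, though it is unlikely to rescue an inactive ATPase.

I would conclude that the clones are correct, freeze the stocks and go ahead with the triplicate matings and blot as planned. Compare transconjugants per donor for wild type, mutant and empty vector in your trwD-deficient donor. If the wild type restores transfer while the mutant stays near the empty vector despite comparable protein levels, you can reasonably conclude that the substitution stops TrwD from functioning in conjugation.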